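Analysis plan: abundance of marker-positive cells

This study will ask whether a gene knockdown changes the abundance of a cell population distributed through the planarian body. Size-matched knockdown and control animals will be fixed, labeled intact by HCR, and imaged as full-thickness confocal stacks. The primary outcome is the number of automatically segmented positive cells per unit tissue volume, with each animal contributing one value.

**Sample requirements.** Faint interior cells would be scored as absent, so both groups will receive DEEP-Clear S1 (30 minutes, 37°C) between bleaching and prehybridization, followed by SSCT washes. S1 strongly enhances per-cell signal and labeling at depth. Proteinase K will not be used, since alone it mainly aids penetration and with S1 it is redundant.

Probes will be washed out four times for 30 minutes at about 23°C, for an expected threefold signal advantage over 37°C. Amplified, post-fixed specimens will be mounted in ProLong Glass. Scale S4 is excluded because it abolishes the signal.

**Quality checks.** A biological negative and a no-probe control will assess specificity under the reduced wash stringency. At fixed acquisition settings, we will plot per-cell intensity against depth and review individual deep planes. Groups will be compared only over depths where automated and manual counts agree.

**Limitations.** Support for this preparation is confined to signal quality in small Schmidtea mediterranea. Any change of species, size range or fixative will require a pilot with S1-treated, digested and untreated animals.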